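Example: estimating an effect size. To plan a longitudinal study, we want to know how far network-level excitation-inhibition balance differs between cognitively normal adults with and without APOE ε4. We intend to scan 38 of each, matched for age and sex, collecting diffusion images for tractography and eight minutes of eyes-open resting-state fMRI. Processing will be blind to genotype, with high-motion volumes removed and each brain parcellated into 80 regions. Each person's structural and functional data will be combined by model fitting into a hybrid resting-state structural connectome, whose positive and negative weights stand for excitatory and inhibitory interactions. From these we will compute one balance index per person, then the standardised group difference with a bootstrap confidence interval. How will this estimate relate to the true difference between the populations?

A hybrid connectome is fitted by finding signed couplings between regions that reproduce a person's fMRI co-activation patterns, with tractography constraining their strengths. The balance index summarises the positive weights relative to the negative ones, so it describes excitation and inhibition at the network level, as the model defines them. Every participant goes through the same procedure.

Could the model fit one genotype better and so create a difference? That would require a systematic group difference in data quality or in how well the model applies, large enough to shift the signed weights. The usual causes are age, head motion, marked atrophy and unequal processing. Here both groups are cognitively normal, matched for age and sex, scanned alike, censored for motion and processed blind. Fit will vary between people, but there is little reason for it to divide by genotype. It should mainly add scatter, which, like the noise in any eight-minute scan, is part of the index's variability and will also be present in the longitudinal study.

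The estimate should therefore be approximately unbiased for the population difference in this index, with sampling error as its main limitation. With 38 per group, the standard error is roughly √(2/38), or 0.23, giving a 95% interval of about ±0.45. An observed difference of 0.5 would be compatible with roughly 0.05 to 0.95, so the longitudinal study should be planned with that range in mind.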